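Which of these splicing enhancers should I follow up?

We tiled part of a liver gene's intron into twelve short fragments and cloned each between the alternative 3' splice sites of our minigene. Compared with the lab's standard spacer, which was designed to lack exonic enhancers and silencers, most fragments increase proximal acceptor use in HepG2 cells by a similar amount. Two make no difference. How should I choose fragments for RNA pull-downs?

Check the spacer first. If it contains an intronic element that represses the proximal acceptor, inert fragments will all resemble enhancers, and your two uneventful fragments may be the real regulators.

Search the spacer and its cloning junctions for conserved intronic motifs. A clean search cannot prove neutrality, so also run six to nine unrelated spacers of equal length, screened for exonic and intronic motifs, in triplicate. Remove a spacer only when a motif predicts its shift, and say so. Rescore the fragments against the mean of the rest before choosing any.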